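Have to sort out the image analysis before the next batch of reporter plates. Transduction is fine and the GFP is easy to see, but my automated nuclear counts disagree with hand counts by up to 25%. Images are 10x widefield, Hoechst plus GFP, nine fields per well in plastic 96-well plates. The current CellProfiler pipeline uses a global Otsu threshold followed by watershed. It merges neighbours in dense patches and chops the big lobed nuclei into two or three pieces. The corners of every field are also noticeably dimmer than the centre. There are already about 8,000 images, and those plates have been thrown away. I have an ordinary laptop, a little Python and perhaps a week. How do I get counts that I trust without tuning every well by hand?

I'd correct the illumination and replace Otsu and watershed with pretrained Cellpose on the Hoechst channel. Your existing images should be fine, and tuning watershed tends to trade merged neighbours for split lobes.

First, use CorrectIlluminationCalculate across all images from each plate, separately for each channel, with heavy smoothing, then divide by the result. Next, hand count about 20 fields or crops covering dense patches, lobed nuclei and corners, reserving half for the final test.

Try the nuclei model in Cellpose 3, which is lighter on a laptop than Cellpose-SAM, with one fixed diameter measured from your images. If lobed nuclei still split, correct 10 to 20 separate crops in its interface and fine-tune. StarDist is a faster alternative, though less suited to irregular shapes.

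Set your pass mark beforehand, say within 5 to 10% of hand counts with no drift by density or treatment. Inspect outlines too, because splits and merges can cancel out.

Time 50 images before running everything. At 20 seconds each, 8,000 take about 44 hours, so start by day four or use a Colab GPU. Save masks as you go, then load them into CellProfiler to measure corrected GFP. If dense patches defeat even your own eye, flag those fields and seed the next plates more thinly.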